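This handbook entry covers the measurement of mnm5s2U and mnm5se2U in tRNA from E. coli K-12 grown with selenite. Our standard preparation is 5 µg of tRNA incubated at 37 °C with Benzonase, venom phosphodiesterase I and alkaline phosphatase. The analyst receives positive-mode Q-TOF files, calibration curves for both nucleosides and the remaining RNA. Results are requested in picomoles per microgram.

1. **Put the products 154 Da above each nucleoside on the ion list.** Use m/z 458.1 for mnm5s2U and 506.0 for mnm5se2U. Digestion can release part of each modification in this unidentified form, which the nucleoside trace misses. Begin at ±0.2 and narrow around the measured mass, because only the nominal shift is known.

2. **Extract the other two forms as well.** The sulfur and selenium nucleosides appear at 304.096 and 352.041, and their dinucleotides with uridine at 610.121 and 658.066. Never pass a digest merely because little dinucleotide remains, since its cleavage appears to feed the +154 product.

3. **Examine the run from injection to wash.** Related forms can have different retention times.

4. **Verify each assignment.** Require a matching isotope pattern, which is distinctive for selenium, along with modified-base fragments and no corresponding peak in the enzyme-only blank. Wide windows admit unrelated ions.

5. **Add the amounts for each target.** Use total = A(free)/R(free) + A(+154)/R(+154) + A(dinucleotide)/R(dinucleotide), where A is area and R is area per picomole. Divide by the micrograms injected. Our curves give only R(free), so mark the result semiquantitative if you use that value throughout.

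6. **Challenge the total.** Digest spare RNA with different enzyme amounts and for different times, because a sound total should survive redistribution among the forms. Include a known amount of modified oligonucleotide when available. Good recovery of added nucleoside is no substitute, as it does not test release from RNA.

7. **Report only what the data support.** Use the ordinary curves when the extra forms are negligible. When they are substantial and cannot be calibrated, validate another digestion, state the free amount as a lower bound, or write "detected." Do not use a fixed correction, because knowledge of this product rests on one laboratory's qualitative negative-mode data.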